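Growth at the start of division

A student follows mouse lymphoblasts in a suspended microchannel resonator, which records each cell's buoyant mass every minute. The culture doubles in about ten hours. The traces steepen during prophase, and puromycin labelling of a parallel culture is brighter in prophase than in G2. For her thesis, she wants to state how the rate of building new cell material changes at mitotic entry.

The steeper trace cannot yet be read as faster biosynthesis. Animal cells swell by roughly 10–20% in early mitosis. The water is nearly neutrally buoyant, but accompanying solutes have weight. Her cells gain under 2% in 15 minutes, so a few tenths of a percent of extra mass noticeably inflates the slope. Brighter labelling does not settle the matter, because translation can rise without causing the excess. She needs the slope with swelling blocked and translation intact.

1. Weigh cells every minute in vehicle or 10 µM EIPA, which inhibits sodium–proton exchange. Add it one to four hours before mitosis and maintain it throughout.
2. Adjust the dose until volume or density shows suppressed swelling with normal G2 growth. Independently validate any entry marker that relies on swelling.
3. Fit mass against time for the final 30 minutes of G2 and the first 15 of mitosis. Divide each slope by its window's mean mass. Confirm with sliding fits of 4–10 minutes that the mitotic window ends before the slowdown approaching metaphase.
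4. Calculate each cell's mitotic-to-G2 ratio. Subtract the inhibited mean from the vehicle mean to estimate the swelling-associated contribution.
5. Give both conditions ten-minute O-propargyl-puromycin pulses. Identify prophase cells as positive for both phospho-histone H3 and cyclin A, and normalise to G2 cells in the same sample. Avoid mitotic arrest, which suppresses growth.

If the excess disappears and translation holds, she should call the excess swelling-associated, use the inhibited rate as the better proxy for net biosynthesis, and report translation separately. If translation also drops, the experiment is inconclusive. An excess that survives verified inhibition makes increased biosynthesis more plausible. The near-zero accumulation around anaphase should remain.

Support for this approach is narrow, and ion uptake remains a proposed mechanism. EIPA also affects intracellular pH and macropinocytosis, and the control does not correct for secretion. Each cell stock needs its own measurement, never a fixed subtraction.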